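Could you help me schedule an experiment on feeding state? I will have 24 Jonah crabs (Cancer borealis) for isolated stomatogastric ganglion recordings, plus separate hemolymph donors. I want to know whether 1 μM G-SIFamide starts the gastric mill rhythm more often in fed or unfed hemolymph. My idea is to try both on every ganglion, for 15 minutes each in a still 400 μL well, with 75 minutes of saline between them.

Randomize twelve ganglia to fed hemolymph and twelve to unfed, and give each its peptide in hemolymph only once. That first incubation largely prevents the peptide from starting the rhythm again. A later challenge in unfed hemolymph works about a tenth as often, so your schedule would mix exposure history with feeding state. Alternating the order would still leave every second test compromised.

Rest each ganglion for at least 30 minutes. Incubate it in saline and then in saline with 1 μM peptide, for 15 minutes apiece; this control does not detectably suppress later responses. Superfuse for your 75 minutes. Then give the assigned hemolymph alone and with freshly added peptide, again for 15 minutes apiece.

Score a rhythm when inferior cardiac bursts last at least a second, with pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric firing. Compare the two proportions with Fisher's exact test.

A used ganglion will still speed up its pyloric rhythm in peptide, even with the gastric mill response gone. However healthy it looks, take a new one for the next sample.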